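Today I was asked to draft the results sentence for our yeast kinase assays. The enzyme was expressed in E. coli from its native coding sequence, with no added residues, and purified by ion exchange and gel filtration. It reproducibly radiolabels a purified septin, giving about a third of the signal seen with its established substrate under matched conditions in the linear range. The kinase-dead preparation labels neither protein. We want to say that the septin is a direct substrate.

I would hesitate if this result rested on a GST fusion, since such preparations can label proteins that the kinase alone does not, even with convincing positive and kinase-dead controls. That would call for removing or swapping the tag and comparing both substrates. Our enzyme never had a tag, so the usual reading stands and I need no extra construct. I will write, "The kinase directly phosphorylates the septin in vitro, at about a third of the rate for its established substrate under these conditions." I will make no claim about living yeast.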